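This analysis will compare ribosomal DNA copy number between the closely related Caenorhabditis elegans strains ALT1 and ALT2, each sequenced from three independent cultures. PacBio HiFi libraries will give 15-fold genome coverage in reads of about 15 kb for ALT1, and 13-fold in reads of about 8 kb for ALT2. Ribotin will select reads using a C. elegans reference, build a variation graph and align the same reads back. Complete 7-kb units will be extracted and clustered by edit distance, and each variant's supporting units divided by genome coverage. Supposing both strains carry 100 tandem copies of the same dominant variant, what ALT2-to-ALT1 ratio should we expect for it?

Let's follow one repeat from the worm to the count. It sits in a tandem array, gets sheared into a fragment, is sequenced, and is recruited by its match to the reference. We might worry that recruitment or clustering treats the strains differently, but the variant is identical in both and HiFi reads are accurate, so those steps should contribute little bias.

Our repeat then has to arrive intact. Extraction cuts at a fixed point in the repeat, and a unit counts only if one read spans both of its boundaries. A broken unit still adds to genome coverage but contributes nothing to our numerator. For read length L and unit length 7 kb, the fraction surviving is about (L − 7)/L.

In ALT1, that gives us 8/15, or 53%. With 100 copies at 15-fold coverage, we collect about 800 complete units and report 53 copies. In ALT2, only 1/8 survives, so at 13-fold coverage we collect about 160 units and report 12.5 copies. Dividing by coverage corrects for depth but leaves this length effect, which all three cultures will reproduce.

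We should therefore expect an ALT2-to-ALT1 ratio of roughly 0.23, a false fourfold deficit despite equal copy numbers. The exact value depends on the read-length distributions, especially in ALT2, whose reads barely exceed one unit. To recover a ratio near 1, we should divide total rDNA depth, including partial units, by single-copy depth, and apportion variants by their diagnostic allele frequencies.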